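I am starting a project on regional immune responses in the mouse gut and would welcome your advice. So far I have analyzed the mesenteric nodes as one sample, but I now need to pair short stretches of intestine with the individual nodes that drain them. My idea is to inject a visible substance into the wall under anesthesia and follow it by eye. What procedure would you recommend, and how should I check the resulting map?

Build the experiment around black Chinese calligraphy ink; AMI is a brand that works. It remains near the injection and reaches the node in seconds. India ink and graphite look like substitutes, but stay put without visibly draining and give false negatives. With 2% Evans blue or Chicago blue, color spreads too broadly for a clean pairing.

Support for this choice is qualitative, with one brand per ink, so try your bottle undiluted in the ileum first. You want a tight deposit and a dark vessel and node inside a minute. If a good pocket yields nothing, switch inks.

At each site, have the nodes visible and the video running. Advance a 29G needle horizontally, bevel up, and raise a subserosal pocket with 10 µl. Follow the vessel and take a photograph at one minute.

Number the four small-intestinal nodes from proximal to distal. Expect the duodenum to reach the first, the upper jejunum the first and second, the lower jejunum the third and fourth, and the ileum the fourth.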